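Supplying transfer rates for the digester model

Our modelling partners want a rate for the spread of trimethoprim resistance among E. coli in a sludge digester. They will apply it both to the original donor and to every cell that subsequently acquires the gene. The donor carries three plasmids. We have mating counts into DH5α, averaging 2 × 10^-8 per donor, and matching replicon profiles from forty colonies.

1. Mate the same donor cultures with three counterselectable lineages, typing 20–30 colonies apiece. With transfer this rare, even recA⁻ E. coli strains can recover different products, so DH5α alone may hide routes the model needs.
2. Compare the profiles by recipient. Findings vary between laboratories, so check this donor.
3. Transform each product into one plasmid-free host and measure transfer again. A rarely formed plasmid may then conjugate efficiently.
4. Supply initial and onward frequencies separately, as laboratory values. Using the first for both could underestimate spread by orders of magnitude.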